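A model cannot reject an assumption that it is never allowed to vary. It adjusts its other estimates instead. In studies of arm movement, variability is divided between planning and execution. Planning noise probably rises during rapid learning, so models that hold it steady assign too much to execution, yet still reproduce average performance. A convincing fit can therefore conceal a wrong allocation.

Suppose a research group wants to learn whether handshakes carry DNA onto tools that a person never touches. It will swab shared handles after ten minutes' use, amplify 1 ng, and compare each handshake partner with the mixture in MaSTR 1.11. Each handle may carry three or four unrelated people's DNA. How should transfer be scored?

Each run holds the contributor number steady, as the movement model holds its noise. Set it too high, and some signal is allocated to a person who does not exist. The analogy cannot say which output suffers, but limited experience with MaSTR does. One extra contributor sends non-contributors' Simple likelihood ratios above 1, probably because they can fit different components at different loci. Their Overall ratios stay below or near 1. Scoring by Simple could thus record transfers that never occurred.

Score by the Overall LR, disregarding its "sub-sub-source" label and Simple's more inviting "sub-source". Overall averages whole-profile ratios over contributor positions, which tests whether the partner is present at all. Analyse each handle at both counts, flag calls that change, and check simulated non-contributors under each model. At most about one in 100 should reach 100.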